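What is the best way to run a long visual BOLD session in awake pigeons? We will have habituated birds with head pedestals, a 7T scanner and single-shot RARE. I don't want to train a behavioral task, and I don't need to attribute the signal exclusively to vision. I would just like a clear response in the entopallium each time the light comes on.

Most people would show the lights and allow nothing to drink, for fear of movement. That precaution gains little here. A pedestal-fixed pigeon's head is about as steady during drinking as at rest, and temporal signal-to-noise holds up with your sequence and field. Meanwhile, a habituated bird left in the dark can close its eyes and apparently drift off, perhaps because little engages it.

So watch some light-only runs on camera. Open eyes and repeatable responses mean you're set.

If they drift off, get approval to take water away the previous night. With the lower jaw free and its movements logged, present 0.2 ml for 1 s inside each 2 s light, then wait 28 s. No response is required, so there is no task to train. Superiority over plain viewing hasn't been demonstrated, so confirm eye opening and try some water-only trials too.

Run 30 trials five times, localizing with the first run and measuring with the others. Expect about 1% at roughly 5 s. Regression can't split events that always occur together, so write it up as light plus water.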